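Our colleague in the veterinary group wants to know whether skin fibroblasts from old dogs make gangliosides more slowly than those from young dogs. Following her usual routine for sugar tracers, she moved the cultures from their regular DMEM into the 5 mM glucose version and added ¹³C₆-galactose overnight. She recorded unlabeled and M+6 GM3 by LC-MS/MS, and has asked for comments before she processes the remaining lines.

Reconsider the medium switch first. In human fibroblasts, reducing or removing glucose reportedly makes labeling much poorer, contrary to what isotope dilution suggests. Start from 25 mM glucose with 2.5 mM tracer. Because that evidence is slight and dog cells may differ, try 0, 5 and 25 mM for 24 hours at one tracer concentration, comparing labeled fraction and labeled GM3 per milligram of protein.

Record M+12 as well. Galactose label also reaches the lipid's glucose, so M+6 alone may miss two-thirds or more of the labeled GM3.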